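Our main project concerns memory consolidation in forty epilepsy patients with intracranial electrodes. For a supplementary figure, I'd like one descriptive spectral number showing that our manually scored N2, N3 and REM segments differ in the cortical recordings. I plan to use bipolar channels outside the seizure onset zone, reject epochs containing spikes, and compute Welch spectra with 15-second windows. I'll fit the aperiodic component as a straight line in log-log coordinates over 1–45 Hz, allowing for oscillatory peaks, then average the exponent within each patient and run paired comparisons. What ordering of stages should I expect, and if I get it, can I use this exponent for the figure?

Over 1–45 Hz, the fitted slope will depend heavily on how much slow activity there is relative to fast. N3 has abundant slow waves, N2 has fewer, and REM is comparatively desynchronized, so I expect the largest exponent in N3, then N2, then REM. I recall REM coming out steepest in fits confined to roughly 30–45 Hz, but that is a different measurement.

Could something other than sleep physiology separate the stages? Interictal spikes and their slow waves are more frequent in non-REM sleep, but I am rejecting those epochs and avoiding the onset zone. Muscle tone and eye movements also vary by stage, although bipolar intracranial derivations suppress most of that, along with any stage-dependent activity in the common reference. Pairing within patients holds electrode placement constant. Unequal amounts of each stage mainly affect precision, and 15-second windows give ample resolution at 1 Hz.

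The straight line is the more serious issue. Intracranial spectra often bend within this range, and the bend can move with sleep stage. My exponent could therefore change even if the slope above the bend stayed the same. Slow-wave power at the lower edge will also be hard to remove as a peak, steepening the N3 fit. Both would undermine a claim about a purely aperiodic process or the balance of excitation and inhibition. But I only want to show that the cortical spectra differ, and a shifted bend or extra slow power is a real spectral difference. Likewise, scoring partly on slow waves means this is not independent validation of the staging, which a descriptive figure does not need to be.

If I get N3 steeper than N2 and N2 steeper than REM, I see little risk of misleading anyone. I'll use the exponent as planned and describe it as the overall 1–45 Hz spectral slope.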